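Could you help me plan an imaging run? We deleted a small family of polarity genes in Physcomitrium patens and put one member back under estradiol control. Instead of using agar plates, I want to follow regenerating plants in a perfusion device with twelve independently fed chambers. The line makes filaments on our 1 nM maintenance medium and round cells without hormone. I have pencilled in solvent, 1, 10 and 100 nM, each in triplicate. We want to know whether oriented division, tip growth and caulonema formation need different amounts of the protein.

Move most of your chambers below 1 nM. Your line already makes filaments at the lowest dose you planned, so every transition could lie between that dose and solvent. In this range, a twofold step can separate developmental states.

1. Feed nine chambers with 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and 1 µM β-estradiol, keeping solvent equal. Use the other three for wild type at 0, 0.9 nM and 1 µM. Replicate by repeating the run.

2. Make protoplasts from your maintenance cultures, regenerate them for two days, and load them. Confirm that solvent-fed plants become round again and that wild type is unaffected.

3. At five days, score division planes, cell shape, subapical cell length and caulonema frequency. Tubing and PDMS can take up estradiol, so check a few doses in parallel cultures outside the device.

4. Record the lowest dose that restores each process. These starting doses rest on one construct in one laboratory, so recentre with twofold steps if your transitions fall elsewhere.

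5. Compare 5 nM with 1 µM before calling anything a plateau or a failure. Some lines need the higher dose for full induction. If it adds expression or rescue, titrate between 1 nM and 1 µM.

6. Run RT-qPCR on matched cultures, and divide transgene abundance by the summed wild-type abundance of all family members. This fraction may level off below one. Check it wherever growth is poor, since excess expression can also depolarize cells.

7. Compare the intermediate forms with any partial knockouts you have. Extra caulonemata can signal incomplete rescue.

Report the processes in order of the dose they require. Let the images set that order, because transcripts at the lowest doses may be too near the detection limit to distinguish visibly different plants.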